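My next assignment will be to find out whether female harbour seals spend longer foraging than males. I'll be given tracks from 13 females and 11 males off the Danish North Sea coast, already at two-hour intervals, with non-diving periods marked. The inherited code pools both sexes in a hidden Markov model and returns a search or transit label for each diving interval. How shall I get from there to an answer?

I should estimate the sex difference twice, once with the inherited model and once with a pooled model that has focused search, broad search and transit.

The existing code will file some slow, tortuous swimming under transit. If every seal lost the same fraction of its search, the ratio between the sexes would be unaffected. But a second search state leaves some harbour seals almost where they were and raises others by upwards of 40%. A few large gains in one sex could create or erase a difference.

So I'll keep the non-diving labels fixed, fit both models, and plot each seal's two search shares joined by a line, coloured by sex. For the larger model, that share is focused plus broad search. I'll also put the switched intervals on a chart. Waiting near a haulout can pass for searching, so I'll write "putative foraging" throughout.

Agreement between the models means I can report the simpler one. If they disagree and the switched stretches aren't search-like, I'll show both. If those stretches are slow and winding, I'll resolve the disagreement with three states and compare the sexes on each search state separately.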